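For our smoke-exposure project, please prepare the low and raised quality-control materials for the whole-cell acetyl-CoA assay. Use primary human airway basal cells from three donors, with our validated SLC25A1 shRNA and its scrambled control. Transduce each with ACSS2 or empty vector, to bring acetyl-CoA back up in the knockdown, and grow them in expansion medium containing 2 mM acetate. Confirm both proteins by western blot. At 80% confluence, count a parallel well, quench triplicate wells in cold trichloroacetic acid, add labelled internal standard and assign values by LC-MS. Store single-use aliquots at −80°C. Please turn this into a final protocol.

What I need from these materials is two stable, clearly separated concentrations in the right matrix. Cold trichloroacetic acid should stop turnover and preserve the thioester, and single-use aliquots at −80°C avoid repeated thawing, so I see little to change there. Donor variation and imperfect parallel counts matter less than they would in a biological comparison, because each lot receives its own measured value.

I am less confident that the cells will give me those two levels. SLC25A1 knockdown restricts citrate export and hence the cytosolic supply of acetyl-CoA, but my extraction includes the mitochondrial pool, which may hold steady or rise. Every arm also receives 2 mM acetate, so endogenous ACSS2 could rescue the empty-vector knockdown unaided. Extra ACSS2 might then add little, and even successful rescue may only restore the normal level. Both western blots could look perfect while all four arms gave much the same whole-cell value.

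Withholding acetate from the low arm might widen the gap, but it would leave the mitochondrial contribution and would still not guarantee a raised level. Before redesigning anything, I should ask whether a disappointing gap could go unnoticed. Each extract is measured by LC-MS for exactly the quantity it will control, total acetyl-CoA, so I would see overlap immediately. The raised material also only has to sit clearly above the low one, and supplying ACSS2 with its substrate is a reasonable way to get there. No later use depends on which pathway made the molecule.

The protocol can therefore stand. I'll transduce the three donors' knockdown and scrambled cells with ACSS2 or empty vector, expand them with 2 mM acetate and confirm both proteins by western blot. At 80% confluence, I'll count a parallel well, quench triplicate wells in cold trichloroacetic acid and add labelled internal standard. After LC-MS, I'll designate low and raised lots from their measured values, releasing only pairs separated well beyond assay imprecision, and store them as single-use aliquots at −80°C.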